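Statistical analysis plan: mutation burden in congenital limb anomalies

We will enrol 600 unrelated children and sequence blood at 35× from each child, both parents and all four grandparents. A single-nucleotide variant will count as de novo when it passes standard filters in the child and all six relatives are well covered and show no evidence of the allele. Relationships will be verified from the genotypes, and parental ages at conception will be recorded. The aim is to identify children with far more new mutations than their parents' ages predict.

Rationale. Extreme counts will be interpreted through the standard parental-age analysis. In studies that sequence only a child and two parents from blood, such counts are sometimes false. When most of a parent's blood cells lose the transmitted allele across a region, hundreds of inherited variants look new because the only relative who could reveal them no longer appears to carry them.

Our definition also requires absence from all four grandparents. A variant passed down through a parent is visible in the grandparent who supplied it and is rejected, whatever has happened in the parent's blood. This holds for a deletion and for copy-neutral loss of heterozygosity alike. The few mutations that first arose in that parent within any one region are far too few to create an extreme count. The cause of the false excess is therefore absent from this design.

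Step 1. We will count qualifying variants for each child and apply routine sample quality criteria for coverage and contamination. N will be the number of families that pass.

Step 2. We will regress counts on paternal and maternal age, using a negative binomial model with an identity link. Each slope will be reported as additional mutations per year, with its confidence interval.

Step 3. We will test studentized residuals against a t distribution with N − 3 degrees of freedom and flag high outliers at P < 0.05/N. If all 600 families pass, this gives 597 degrees of freedom and a threshold of about 0.000083.

Step 4. Flagged children will receive the usual read review. We will then phase their variants to determine parental origin, examine allele fractions to distinguish germline from postzygotic mutations, and compare their spectra with known mutational signatures.

Decision. Each flagged child with well-supported variants at germline allele fractions will be reported as hypermutated, with the observed count, the age-based expectation and the parent of origin of the excess.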